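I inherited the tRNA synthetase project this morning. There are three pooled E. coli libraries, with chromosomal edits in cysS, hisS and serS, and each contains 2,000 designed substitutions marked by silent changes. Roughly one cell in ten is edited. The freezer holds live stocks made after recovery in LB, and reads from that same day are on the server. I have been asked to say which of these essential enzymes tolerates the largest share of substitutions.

I could count the variants on the server today, but being present after recovery doesn't show that a variant supports growth. Damaged cells may coast for a while, probably on spare enzyme capacity. If hisS variants happened to fade slowest, I could rank that gene first merely for being slow to clear. I have no correction factor to apply, so I need to grow all three until the losses level off.

The existing reads will still give me a baseline, and the fraction of synonymous designs detected will give me editing coverage.

I'll expand the stocks overnight, sample generation zero and start three cultures per library, keeping OD600 at or below 0.5. Each transfer needs 1,000 edited cells per variant. That means 2,000 × 1,000 ÷ 0.1, or 20 million total cells. I'll sum log2(final OD/starting OD) over passages and collect generations 5, 10 and 15.

Depth per variant must be comparable. To keep sequencing errors out, I'll accept only reads with both the substitution and its silent changes.

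The plot that matters most is the fraction of edits under about ten reads against generations. I need a single endpoint where all three curves are nearly flat. Fifteen is my plan, but it has thin support across genes, so I'll keep going if even one curve is rising. Then I'll divide the substitutions present by 2,000 and record each gene's drop from baseline.

Extra growth could also cost me viable stragglers. For variants starting with five or more reads, I'll fit log frequency against generations, weight by inverse Poisson variance and subtract the modal slope. I'll flag strongly negative survivors as impaired or still disappearing.

Before sending a ranking, I want to see catalytic substitutions depleted and agreement with independently built libraries. Any unlikely survivor gets rebuilt on its own before I call it functional.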